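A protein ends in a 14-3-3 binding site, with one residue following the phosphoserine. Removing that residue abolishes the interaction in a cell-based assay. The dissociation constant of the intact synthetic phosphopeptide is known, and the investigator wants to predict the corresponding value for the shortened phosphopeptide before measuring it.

Begin with what produces the cellular signal. A tail must carry phosphate, with probability f, and then be bound, with probability P/(Kd + P) at excess partner concentration P. Occupancy is therefore approximately f × P/(Kd + P).

When P is well below Kd, this becomes fP/Kd. The fold loss of signal then equals the fold fall in f multiplied by the fold rise in Kd. Because the deleted residue can serve the kinase as well as 14-3-3, assigning the whole loss to Kd exaggerates it.

Synthesis fixes f at one, leaving only the binding penalty. Start from the parent:

Kd(deletion) ≈ (3 to 25) × Kd(parent).

Related tails can differ a hundredfold, so the deletion may still bind more tightly than a functional native motif.

The multiplier is empirical and thinly supported. Check it by titrating about 10 nM labelled phosphopeptide with 1 nM to 100 µM protein. Assess phosphorylation separately, using short kinase reactions and phosphate-affinity gels of cell extracts with phosphatase-treated and serine-to-alanine controls.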